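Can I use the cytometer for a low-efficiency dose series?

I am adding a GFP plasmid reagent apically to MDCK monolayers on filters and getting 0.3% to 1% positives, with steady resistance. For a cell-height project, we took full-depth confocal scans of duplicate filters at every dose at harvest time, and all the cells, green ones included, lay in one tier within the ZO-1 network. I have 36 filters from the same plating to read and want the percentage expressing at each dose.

Go ahead and run them by flow. Percentages this low become misleading when unpolarized cells sit above an intact monolayer and take up the reagent, because dissociation mixes them with the polarized cells. Steady resistance would not exclude that, but your scans do. They cover the same plating, doses and harvest time, and they place the green cells in the sheet with nothing above it. Classifying cells by position on another 36 filters would add little.

Dissociate each filter thoroughly, add a viability dye, and gate on live single cells. Set the GFP boundary using cells given the reagent without the reporter plasmid, since a little autofluorescence matters at these frequencies. Calculate 100 × GFP-positive events / live singlets, and show the control background beside it.

Let the number of positives decide how long you acquire. About 100 gives ±20% relative counting precision, which at 0.3% means roughly 35,000 live singlets. Collect more if neighboring doses are close, then plot the individual filters against dose as the percentage expressing at harvest.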